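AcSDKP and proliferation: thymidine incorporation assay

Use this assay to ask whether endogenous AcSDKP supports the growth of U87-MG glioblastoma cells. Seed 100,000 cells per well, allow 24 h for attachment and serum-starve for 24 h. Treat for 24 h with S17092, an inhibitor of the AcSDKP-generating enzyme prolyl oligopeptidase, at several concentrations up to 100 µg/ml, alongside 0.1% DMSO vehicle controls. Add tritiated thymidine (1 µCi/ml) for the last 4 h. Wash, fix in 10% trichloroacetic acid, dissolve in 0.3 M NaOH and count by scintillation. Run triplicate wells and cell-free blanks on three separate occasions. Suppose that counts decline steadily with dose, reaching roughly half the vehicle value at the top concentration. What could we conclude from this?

What do these counts actually respond to? They measure labelled thymidine entering acid-insoluble DNA, so they depend on how many cells remain attached, how many are in S phase, and how well they take up and phosphorylate thymidine. Nothing in the readout is specific to AcSDKP.

That makes me look at the dose. S17092 has a molecular weight of about 385, so 100 µg/ml is roughly 260 µM, whereas it inhibits prolyl oligopeptidase at low nanomolar concentrations and enters cells. Even allowing a hundredfold or thousandfold loss of potency in culture, I would expect the enzyme to be largely blocked far below the top dose. An effect caused by that blockade should level off. Counts that keep falling, and reach only half at around a hundred thousand times the enzyme's inhibition constant, fit an additional action better.

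What would I see if AcSDKP were irrelevant? A lipophilic compound at hundreds of micromolar could readily stress serum-starved cells, loosen them before washing, or interfere with nucleoside uptake, producing this same curve. Vehicle controls and cell-free blanks exclude none of that. Even an effect through the intended enzyme would not single out AcSDKP, because prolyl oligopeptidase has other substrates and binding partners.

I could conclude only that high concentrations of S17092 reduce thymidine incorporation per well by up to about half. This does not show that endogenous AcSDKP supports growth, and I think off-target activity or toxicity is the likelier explanation. To test the hypothesis, I would titrate from nanomolar concentrations upward, measuring enzyme activity, AcSDKP, viable cell number and incorporation together. I would then add back nanomolar AcSDKP and compare an unrelated inhibitor or enzyme knockdown. Inhibition that tracks peptide depletion and is reversed by the peptide would support the claim.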